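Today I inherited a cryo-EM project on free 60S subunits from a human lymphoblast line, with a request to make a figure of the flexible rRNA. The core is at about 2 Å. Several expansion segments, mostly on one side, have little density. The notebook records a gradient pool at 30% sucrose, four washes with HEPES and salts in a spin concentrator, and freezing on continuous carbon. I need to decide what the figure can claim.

Those four washes catch my eye, because they would have removed nearly all the sucrose. Losses concentrated on one side also make me wonder whether that face met the air–water interface or the filter membrane. I cannot take comfort from the carbon or the resolution, since a subunit can keep its core while its exterior is damaged.

Before I label anything flexible, I need a batch that never goes without sucrose. With another 30% pool, a sixfold dilution to 12% requires (72 − 30)/5, or 8.4%, in the diluent. I will concentrate that directly to 2 µM, then dilute tenfold into plain grid buffer at freezing to leave 1.2%.

I will match the particle counts and low-pass both maps to 6 Å, so that extra data cannot masquerade as better preservation. Whatever comes back was probably lost in preparation. Whatever stays weak may really move, as I expect for the L1 stalk. The protective mechanism and ideal dose are uncertain, so I will screen nearby concentrations too. The figure has to wait.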